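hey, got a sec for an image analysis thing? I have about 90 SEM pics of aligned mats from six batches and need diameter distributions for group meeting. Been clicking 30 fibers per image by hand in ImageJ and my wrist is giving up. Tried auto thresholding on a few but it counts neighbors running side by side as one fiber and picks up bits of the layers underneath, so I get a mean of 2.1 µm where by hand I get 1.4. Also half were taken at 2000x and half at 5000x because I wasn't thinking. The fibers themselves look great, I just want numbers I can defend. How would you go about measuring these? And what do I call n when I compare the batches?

I'd stay manual and measure far fewer. Thresholding struggles with touching, parallel fibers, so your 1.4 µm is the more believable number. About 10 fibers on each of five randomly chosen images per batch is 300 measurements, enough for group meeting, and you can double that later for smoother distributions.

Overlay a grid in ImageJ and measure the fiber at each intersection, perpendicular to its axis, provided both edges are visible. That stops you favoring the pretty ones, though it slightly favors thick ones, so use the same rule throughout. Hide the batch names, press T to store each line in the ROI Manager, and measure them all at once. DiameterJ also depends on segmentation, so I'd only use it if it matches your hand values.

Use the 5000x images if every batch has them. Otherwise, calibrate each magnification separately, check that fibers span at least 10 pixels, and compare both magnifications on one mat before pooling.

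Your n is the number of independently spun mats per condition, since fibers and images are subsamples. If the six batches are two conditions spun three times, n is 3 and you test the batch means. If they're six different recipes, n is 1 each, so describe the differences without p values. Either way, plot every fiber by batch with the image means overlaid, and put the fiber, image and mat counts in the caption.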